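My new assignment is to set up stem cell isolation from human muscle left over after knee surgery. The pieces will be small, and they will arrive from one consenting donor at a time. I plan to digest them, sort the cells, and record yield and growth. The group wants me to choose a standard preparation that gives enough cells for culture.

A quick success with a borrowed protocol could make me credit the wrong ingredient. In adult mice, dissociation activates p38 and JNK, and isolation with SB202190 plus SP600125 improves yield, survival and expansion. Plain digestion might therefore cost me cells too. Human yield may improve with the whole protocol, but the drugs' share and any functional gain remain unsettled.

I will halve samples from several donors. One half gets 10 µM SB202190 plus 2.5 µM SP600125 during digestion, lysis, staining and sorting, and a tenth of that at collection and in washes. The other gets matched DMSO, with identical digestion and gates. I will keep these exact drugs, since other targets may matter.

I will compare live yield per gram, plate equal numbers drug-free, and count dead cells at 48 hours and all cells on day 4. That tests benefit without explaining it.

If they help consistently, I adopt them. Otherwise, I compare phospho-HSP27 and phospho-c-JUN in cells fixed 40 minutes into digestion. If the drugs lower both, I drop them, and if not, I repeat with fresh stocks.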